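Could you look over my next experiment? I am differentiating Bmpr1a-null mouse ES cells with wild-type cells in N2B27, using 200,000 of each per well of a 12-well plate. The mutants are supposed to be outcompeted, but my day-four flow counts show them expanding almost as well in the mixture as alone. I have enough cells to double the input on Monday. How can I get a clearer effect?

Cut your input to 40,000 of each genotype per well, or roughly 20,000 total cells/cm². These mutants stay alive through the stress effector ATF4, and their elimination requires L-proline from the medium to repress it. Packed wells probably run out of proline, so doubling the input would be likely to shelter them further.

On Monday, plate totals of 40,000, 80,000 and 160,000 cells, with monocultures matching each total. Keep your old condition alongside them, because the density effect has not been consistent across labs and needs confirming with your lines.

Replace a fixed volume of medium containing about 0.2 mM proline every day. Resist adding a surplus, since another 0.5 mM causes apoptosis even in wild-type monocultures.

Count on days three and four, and divide by the numbers seeded to get expansions. Score elimination as 1 − (mixed mutant expansion / unmixed mutant expansion), and adopt the highest-scoring density with healthy monocultures.

Finally, stain for ATF4 on day three. It should be high in mutants grown alone and low in those beside wild-type cells.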